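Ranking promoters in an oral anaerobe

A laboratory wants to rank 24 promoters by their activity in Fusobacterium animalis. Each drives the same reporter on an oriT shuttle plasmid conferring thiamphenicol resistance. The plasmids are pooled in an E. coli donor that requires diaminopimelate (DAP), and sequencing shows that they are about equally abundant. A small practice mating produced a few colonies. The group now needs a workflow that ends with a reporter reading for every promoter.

A promoter can be ranked only if its plasmid arrives. Recovering all k constructs with 95% probability takes about k × ln(20k) independent transconjugants, here 148. At 10^-8 to 10^-7 per untreated recipient, that requires 1.5 to 15 billion recipients, plus a margin for sibling colonies. Repeating the practice mating would leave most promoters unmeasured.

To improve transfer, expose the washed recipient alone to 12% (vol/vol) ethanol for 15 minutes, then wash again before adding the donor. Efficiency may rise about fourfold, whereas 15 minutes at 42°C is unlikely to help. Evidence is limited to one strain, so check total colony yield and recipient survival against untreated portions of several cultures.

Pellet the mixed cells and spot them onto Columbia agar with hemin, menadione and 300 µM DAP. Mate anaerobically at 37°C for 18 to 20 hours, then select anaerobically on DAP-free agar with 5 µg/mL thiamphenicol. Genotype colonies until all 24 promoters are found. Finally, assay independent isolates at matched growth stages and rank their background-corrected signals per unit of cell density.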